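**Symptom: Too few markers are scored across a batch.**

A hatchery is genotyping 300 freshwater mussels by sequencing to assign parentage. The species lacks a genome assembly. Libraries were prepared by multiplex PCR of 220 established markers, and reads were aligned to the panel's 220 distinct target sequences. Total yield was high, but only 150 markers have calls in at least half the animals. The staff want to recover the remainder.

**Diagnosis.** Plentiful reads with few shared markers can indicate a merging failure when loci are discovered separately in each animal and combined with cstacks. That failure is addressed by passing the labelled, pooled consensuses through ustacks at a minimum depth of one, then removing allelic duplicates. In this batch, every animal was aligned to the same predefined targets. There was no catalog construction during which markers could vanish, so proceed with ordinary amplicon troubleshooting.

**Procedure.**

1. Tabulate aligned reads by animal and marker. A large total can conceal very uneven coverage.
2. Inspect unaligned reads for primer dimers, adapters and off-target products. Trim and realign if adapters are responsible. If short products dominate, improve the library cleanup.
3. Identify animals that fail at most markers. Verify their barcodes and DNA concentrations, then dilute or purify extracts that may contain PCR inhibitors.
4. Identify markers that fail in most animals. Confirm that their primers were included in the pool and that the target file matches the panel version.
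5. Check whether a few amplicons consume most reads. Reduce their primer concentrations, and test weak primer pairs individually.
6. Look for failures confined to particular families or source populations. Variants under a primer can cause null alleles, so redesign or exclude the affected assays.
7. Where coverage is adequate but calls are missing, inspect the alignments and the caller's filters to see which criterion rejects them.
8. Repeat failed amplifications with a previously genotyped control and a blank. Order more sequencing only for libraries that are balanced but shallow.

**Confirmation.** Call genotypes again against the existing targets. Replicates should agree, blanks should have negligible target reads, and heterozygotes should show reasonably balanced alleles. Continue to parentage assignment with the markers that pass.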